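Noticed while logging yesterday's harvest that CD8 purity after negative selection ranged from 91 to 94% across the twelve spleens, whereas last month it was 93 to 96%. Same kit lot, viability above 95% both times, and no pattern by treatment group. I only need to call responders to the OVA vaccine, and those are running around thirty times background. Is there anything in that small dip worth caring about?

No, that dip isn't worth worrying about. A purity of 91 to 94% is normal for negative selection from mouse spleen, your two ranges overlap, and a shift of two points can easily come from ordinary differences in handling or gate placement. With high viability and no pattern by treatment group, there is no sign of anything that would bias your comparison.

For scale, plating the same total number of cells at 92.5% rather than 94.5% purity gives you about 2% fewer CD8s per well. That is smaller than the usual variation between replicate wells and cannot change a responder call at thirty times background. I wouldn't correct for it, repurify or repeat anything.

Log the purities and call your responders with the same criteria as last month. I'd only revisit the selection if purity kept sliding over several harvests or fell below about 85 to 90%. In that case, check the input cell count against the antibody and bead volumes first, since large spleens make it easy to overload the kit.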